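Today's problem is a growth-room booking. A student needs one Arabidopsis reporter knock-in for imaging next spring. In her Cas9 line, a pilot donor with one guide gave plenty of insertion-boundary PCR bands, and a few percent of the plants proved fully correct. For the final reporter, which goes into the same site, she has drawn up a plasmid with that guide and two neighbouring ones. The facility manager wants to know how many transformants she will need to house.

Junction-positive rates are a weak guide to the number of precise alleles, and the two can part company when you change the construct. At a site where one guide works well, additional cassettes, matching or different, may cut no better and can depress precise yield severalfold while junction bands stay common.

So before she books anything, she should go back to one cassette. Extras are worth exploring where single guides target poorly, which is not her situation.

Now take p, the fraction of transformants giving the correct full-length allele with primers outside both arms, and book 3/p places. Suppose p is three percent. A hundred plants give her about a ninety-five percent chance of a line. If her three-guide design were to cut p fivefold, the same booking would fail more often than it succeeded, and she would need five hundred.

The evidence here is limited, and not every lab sees the same thing. To check, she can pilot both final plasmids together, compare precise counts with Fisher's exact test, and revise the booking accordingly.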